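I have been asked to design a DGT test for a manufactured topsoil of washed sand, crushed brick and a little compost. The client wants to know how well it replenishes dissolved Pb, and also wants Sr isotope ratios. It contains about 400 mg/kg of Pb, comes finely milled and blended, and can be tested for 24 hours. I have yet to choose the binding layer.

Anyone would first worry about stray paint flakes spoiling the replicates, but milling and blending should have evened those out. I am more interested in the fact that choosing a binder also means choosing what goes into the sample. Ion exchangers give back one ion for another. If the outgoing ion can displace my analyte from the particles, I shall be running an extraction and calling it an observation.

TK100 appeals because it collects both elements, but its acidic extractant gives back protons. A mix that is mostly sand may do little to neutralise them, and Pb on the brick and compost could come loose. I would then tell the client that the product supplies Pb more readily than it does.

In contaminated soils, TK100 Pb values run about three to ten times above Chelex, furthest where buffering is poor, and acidification is probably why. I can only suspect the same of this blend, so I will build in the check. Chelex will provide the Pb resupply ratio, and TK100 will provide the Sr isotopes. Both go on the same wetted batch for 24 hours at one temperature, and I will analyse both for Pb. I will also measure acid buffering and compare pH at the sampler faces with the bulk. If TK100 clearly exceeds Chelex, only the Chelex ratio goes into my assessment.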